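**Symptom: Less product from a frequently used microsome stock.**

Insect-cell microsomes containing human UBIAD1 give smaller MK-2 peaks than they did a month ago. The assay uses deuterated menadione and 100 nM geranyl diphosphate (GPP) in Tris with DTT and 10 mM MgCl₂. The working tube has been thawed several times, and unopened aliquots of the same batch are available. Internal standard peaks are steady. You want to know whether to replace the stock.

**Assessment:** Added magnesium is a suspect when these microsomes make little MK-4 from geranylgeranyl diphosphate, because it suppresses that reaction. Your donor is GPP, for which product formation increases between 1 and 30 mM MgCl₂. Leave the supplement in and carry out an ordinary comparison of used and unopened stock.

**Steps:**

1. Thaw an unopened aliquot on ice, and measure protein in both stocks.
2. Prepare 100 mM Tris-HCl, pH 8.5, with the usual 10 mM MgCl₂ and 1 mM fresh DTT. Activity depends on DTT, so an oxidized solution can resemble damaged enzyme.
3. Set up replicate 1 mL reactions for each stock with 5 µg protein, 100 nM deuterated menadione and 100 nM GPP. Use fresh substrate dilutions.
4. Include mock-infected microsomes and a reaction lacking DTT. Both should give little product.
5. Incubate for three hours at 37 °C. Stop with ethanol, add internal standard, extract with hexane and quantify labeled MK-2 by LC-MS/MS.
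6. Subtract the mock background, then calculate retained activity as the working stock's rate divided by the unopened stock's rate.

**Action:** If only the working stock is low, replace it and freeze single-use portions in future. If both match your earlier values, an old reagent was the likely cause. If both remain low, examine the substrate stocks, the calibration and the freezer record.

**Scope:** This buffer advice applies to crude microsomes with roughly 100 nM donor. Reports of the enzyme's metal response differ, and a tube without added MgCl₂ will let you confirm that the supplement helps your batch. Revisit both magnesium and pH if you later change the type of preparation.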